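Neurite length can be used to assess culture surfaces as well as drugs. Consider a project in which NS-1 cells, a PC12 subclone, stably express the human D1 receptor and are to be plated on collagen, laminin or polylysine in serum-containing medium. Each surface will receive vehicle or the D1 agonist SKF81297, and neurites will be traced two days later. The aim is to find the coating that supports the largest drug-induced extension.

Add 10 µM reserpine to the vehicle and agonist wells on every coating. NS-1 cells synthesize dopamine, which activates the introduced D1 receptor and makes them grow neurites before any drug is supplied. A surface that supports D1-driven growth well could therefore show only a small difference between agonist and plain vehicle, since both wells are stimulated.

Reserpine depletes the dopamine and inhibits this growth while leaving the receptor free to respond. In its presence, 10 µM SKF81297 restores extension within 48 hours. At that time, calculate for each coating:

Induced extension = length with reserpine and SKF81297 − length with reserpine and vehicle.

Plate untreated parental and untreated D1 cells on each surface too. They reveal the size of the background and how much reserpine removes there.

Stocks may be grown and plated in the antagonist haloperidol at 10 µM, with a thorough wash the following day. Neurites still appear after that wash, so reserpine remains necessary. Choose the coating that gives the greatest extension above its own reserpine baseline.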